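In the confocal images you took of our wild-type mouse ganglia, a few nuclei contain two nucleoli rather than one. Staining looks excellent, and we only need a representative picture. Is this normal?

Yes, that's normal. Mouse ganglion neurons often have one large, prominent nucleolus, but healthy cells can have two or more. Nucleoli form around ribosomal gene clusters on several chromosomes and tend to fuse, so the number varies with how completely they have merged. It also depends on the optical plane, since a single slice can catch one nucleolus and miss another. A few such nuclei in well-stained wild-type tissue need no extra staining or controls.

Go ahead and choose the field that best represents the ganglion, with a typical mix of cell sizes, even staining and no folds or tears. There's no reason to avoid or crop out the cells with two nucleoli, and they don't need a mention in the legend.

For the figure, a single optical section or a projection of just a few slices usually looks clearest, because a deep projection superimposes neighbouring nuclei. Add a scale bar, apply any brightness and contrast adjustments to the whole image, and state whether it is a single plane or a projection. Export it as a TIFF and keep the original file.

If you plan to point out nucleoli with an arrow, bear in mind that the bright DAPI spots in mouse nuclei are clumps of heterochromatin. The nucleolus itself is the rounded, DAPI-poor area, often with those bright spots along its edge.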